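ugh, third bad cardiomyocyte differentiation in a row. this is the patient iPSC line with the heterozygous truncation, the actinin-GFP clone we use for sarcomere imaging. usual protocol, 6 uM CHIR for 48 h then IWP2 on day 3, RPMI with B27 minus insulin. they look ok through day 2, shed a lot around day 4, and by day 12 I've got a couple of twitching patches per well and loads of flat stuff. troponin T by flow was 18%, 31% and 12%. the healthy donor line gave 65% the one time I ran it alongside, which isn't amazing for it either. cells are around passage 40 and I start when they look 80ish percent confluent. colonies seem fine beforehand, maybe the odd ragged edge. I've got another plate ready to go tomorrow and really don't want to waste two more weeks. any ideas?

Use tomorrow's plate for a CHIR titration. Shedding followed by flat cells most often means the dose doesn't suit that clone at that density, and your mediocre control suggests the conditions are marginal anyway.

Try 4, 5, 6, 7 and 8 µM for 48 hours, in duplicate if possible. In spare wells, keep 6 µM but add IWP2 (5 µM) right at 48 hours. Use fresh aliquots of both, a different B27 minus insulin lot if available, and the donor line alongside. If both lines do poorly throughout, suspect reagents. Count a spare well too, then seed future runs by number, testing roughly 0.5, 1 and 1.5 times your usual density.

My next suspect is the culture itself. Remove differentiated edges, check OCT4 or TRA-1-60 by flow (you want over 90%), and test for mycoplasma. Thaw an earlier vial now, and get copy number testing, including 20q11.21, if no dose works.

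You needn't wait two weeks, since good wells should be mostly Brachyury-positive around day 2 and beating by days 8 to 10.

I wouldn't blame the truncation without a second clone or isogenic control. The actinin tag is unlikely to explain trouble at day 4, but could aggravate a mutant's sarcomere defect, so check any you find later by staining the untagged patient line. For imaging, four days of lactate selection in glucose-free medium from about day 12, followed by replating, can rescue a 30% run.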